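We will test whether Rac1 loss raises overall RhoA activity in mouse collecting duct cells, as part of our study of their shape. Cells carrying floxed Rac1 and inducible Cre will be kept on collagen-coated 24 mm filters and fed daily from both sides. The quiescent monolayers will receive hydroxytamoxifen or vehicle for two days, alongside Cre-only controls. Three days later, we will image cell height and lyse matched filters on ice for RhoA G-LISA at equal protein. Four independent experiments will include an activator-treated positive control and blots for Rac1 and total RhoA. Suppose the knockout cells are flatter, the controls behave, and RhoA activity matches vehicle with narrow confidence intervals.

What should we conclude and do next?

This result would be an informative negative. The most obvious way to miss an effect is for Rac1 protein to linger in nondividing cells after recombination, but the blot tests that directly, and controls that behave imply it was depleted. Hydroxytamoxifen or Cre toxicity could flatten cells, but should also have flattened the Cre-only monolayers.

Loss of RhoA-GTP during lysis is another risk, since it could pull every sample towards the same low value. Cold lysis and a responding activator control make that unlikely, and a low resting level in quiescent cells should leave plenty of room to see a rise. Equal protein loading and the total RhoA blot address the possibility that a change in abundance concealed a change in the active fraction. Four experiments might sound few, but narrow intervals show that they were enough to exclude a substantial increase.

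RhoA could still have risen briefly before day five, or shifted between junctions and the basal surface without changing its total. A lysate at one time point cannot exclude either. However, the question concerned overall activity, and it was measured on matched filters when the shape difference was present. Flattening does not itself imply a hidden RhoA signal, since Rac1 loss could plausibly reduce height through branched actin, lateral adhesion or polarity. These possibilities limit the wording of the claim without justifying a biosensor study or time course to rescue it.

You can conclude with reasonable confidence that Rac1 loss flattens these cells without raising overall RhoA activity at the time examined. Report the knockout-to-vehicle ratio and its interval beside the height measurements, stopping short of calling the flattening RhoA-independent. This experiment needs nothing added, so write it up and continue with the study of cell shape.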